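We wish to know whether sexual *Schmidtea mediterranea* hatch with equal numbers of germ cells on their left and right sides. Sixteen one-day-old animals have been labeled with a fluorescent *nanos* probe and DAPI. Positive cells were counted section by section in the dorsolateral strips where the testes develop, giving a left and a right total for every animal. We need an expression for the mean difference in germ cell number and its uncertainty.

Begin with what contributes to a count. A region containing G germ cells and S other cells that transcribe *nanos* yields N = G + S. Writing f for the fraction of labeled cells that are germ cells, recognized by their also expressing *piwi-1*, we have G = fN.

The distinction matters in the ventral area beside a hatchling's brain, where ovaries form. There, probably somatic cells bring f down to roughly 0.4, and a *piwi-1* probe is needed to separate them out.

Our counts, however, come from the dorsolateral strips, where essentially every *nanos* cell expresses *piwi-1*. Hence S is effectively zero, f = 1.0 and G = N. The recorded totals can be used directly, with no further staining.

For each animal, calculate d = N(left) − N(right). Average the sixteen differences and find their standard deviation, s. The standard error is s/√16, so for roughly normal differences the 95% confidence interval is mean(d) ± 2.13 × s/4. An interval excluding zero indicates a bias toward one side.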